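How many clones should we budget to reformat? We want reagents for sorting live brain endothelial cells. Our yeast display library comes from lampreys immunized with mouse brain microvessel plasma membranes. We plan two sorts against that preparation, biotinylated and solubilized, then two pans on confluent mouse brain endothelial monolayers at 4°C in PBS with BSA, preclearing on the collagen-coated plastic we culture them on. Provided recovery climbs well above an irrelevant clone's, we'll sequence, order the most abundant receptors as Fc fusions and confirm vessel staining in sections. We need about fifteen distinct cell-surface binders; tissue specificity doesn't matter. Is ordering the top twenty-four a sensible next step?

Fifteen from twenty-four requires over 60% of your orders to be distinct, expressible and able to bind live cells, so I'm looking at what the selection rewards. Panning intact monolayers should remove most binders to cytoplasmic epitopes exposed by solubilization, along with biotin or streptavidin binders. The cold limits internalization, and broadly expressed antigens are acceptable for your purpose.

The preclear removes plastic and collagen binders, but a coated dish is an incomplete stand-in for one on which endothelium has grown to confluence. Those cells deposit their own fibronectin, laminins and proteoglycans, some of which yeast can reach. Microvessel membrane preparations are also likely to carry basement membrane. Matrix could thus have been present during immunization, both sorts and both pans, and it is an abundant target well suited to multivalent yeast binding.

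Would your checks expose that? Matrix binders would beat an irrelevant clone in recovery just as surface binders would. They would also outline vessels beautifully in sections, where basement membrane and endothelium are hard to resolve. Yet they could fail on dissociated cells, which have left most of their matrix behind. Ranking by abundance may concentrate exactly these clones, with related sequences further reducing your variety.

I think there is a substantial risk, more likely than not, that the top twenty-four would yield only a handful of usable sorting reagents, so I wouldn't order them yet. First screen roughly one to two hundred sequence-distinct clones as yeast against decellularized matrix from your own cultures, dropping those that bind. Then test the survivors against live brain endothelial cells in suspension, dissociated as they will be for sorting. Budget about twenty-four to thirty Fc fusions from the clones that pass, which should give you a realistic chance of reaching fifteen.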